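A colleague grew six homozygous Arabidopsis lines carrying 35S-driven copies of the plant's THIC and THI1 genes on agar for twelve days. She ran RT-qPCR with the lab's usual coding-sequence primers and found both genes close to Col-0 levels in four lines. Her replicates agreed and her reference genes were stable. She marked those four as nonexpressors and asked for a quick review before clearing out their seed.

Keep all four until you have assayed construct-specific transcripts and measured free thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS. Their transgenes may be active, with free thiamin more than ten times normal. Coding-sequence primers also count native messages, which apparently decline enough to hide the added ones. That includes THI1, although it lacks THIC's riboswitch. This explanation is inferred, and primers in a native-only untranslated region would test it. Reserve "nonexpressor" for lines that, like Col-0, give no construct signal and have ordinary vitamer levels.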